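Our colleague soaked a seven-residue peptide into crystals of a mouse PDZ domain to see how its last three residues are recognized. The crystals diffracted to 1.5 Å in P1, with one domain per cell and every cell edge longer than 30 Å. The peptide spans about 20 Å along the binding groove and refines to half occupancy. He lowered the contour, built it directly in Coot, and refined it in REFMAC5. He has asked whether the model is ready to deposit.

His approach suits these data. An occupancy close to a simple fraction calls for special handling when the molecule also lies on top of a symmetry-related copy of itself. The map then blends the copies, and it can help to build them apart in a temporary enlarged cell with reindexed data.

In P1, the only copies are lattice translations. Here these carry a 20 Å peptide to the next domain's groove, more than 30 Å along any axis, so it cannot overlap itself. Half occupancy just means that the soak filled about half of the grooves. The ordinary map already shows a single peptide, and he has no reason to reindex.

Before depositing, he should calculate a peptide omit map and confirm that it supports the three terminal residues. He should keep a common occupancy for all peptide atoms and check that their B factors resemble those of the groove. Small leftover peaks may be waters from the empty sites. If geometry and R-free are satisfactory, the model can be submitted as built.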